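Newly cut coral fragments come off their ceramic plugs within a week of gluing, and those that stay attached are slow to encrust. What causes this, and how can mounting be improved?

The likeliest cause is glue applied to a wet, slimy surface or to living tissue. Cyanoacrylate holds well on bare skeleton, but mucus prevents bonding, and tissue beneath the glue dies and lets go within days. Fragments that stay on may still rock, which discourages encrusting, so one fault can explain both problems.

Cut a flat base, rinse off the debris in seawater, and blot both the base and plug. Use a pea-sized blob or less of fresh cyanoacrylate gel, seat the fragment with a slight twist, and hold it for 20 to 30 seconds. Leave it in a dish of still tank water for five to ten minutes before racking, because the glue skins over well before its centre sets. Keep living tissue close to the plug, without a thick collar of glue to grow over.

Next, suspect dusty or fouled plugs, or too much leverage. Scrub new plugs, soak them in seawater for a few days, and dry the tops before use. Keep branches to 2 or 3 cm, or lay them sideways, which often speeds attachment. Use a snug rack away from snails, crabs and urchins, with gentle flow for the first few days and moderate flow afterwards.

The failed joints will tell you which problem you have. Glue left on the plug points to mucus or tissue, glue left on the coral points to the plug, and a soft centre means too much glue. For stubborn cases, drill a socket and use reef epoxy with a dab of gel. Soft corals do better held with mesh or a loose band.

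Expect Acropora and Montipora to start encrusting in two to four weeks, and massive species to take longer. If firmly mounted fragments still stall, brush algae from the margins and aim for stable alkalinity of 7 to 9 dKH, calcium of 400 to 450 mg/L, and detectable nitrate and phosphate.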